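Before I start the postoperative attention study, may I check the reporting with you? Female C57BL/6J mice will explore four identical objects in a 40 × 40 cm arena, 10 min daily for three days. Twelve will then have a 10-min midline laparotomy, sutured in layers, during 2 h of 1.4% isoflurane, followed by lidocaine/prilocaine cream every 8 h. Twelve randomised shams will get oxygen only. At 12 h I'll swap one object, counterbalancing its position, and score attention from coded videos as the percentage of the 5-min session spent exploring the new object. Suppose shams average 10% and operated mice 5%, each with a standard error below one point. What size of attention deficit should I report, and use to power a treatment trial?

Your figures correspond to 30 seconds at the new object for shams and 15 seconds for operated mice. That difference is fairly precise, but because the denominator is the whole session, the score combines how much a mouse explores with how strongly it favours the new object.

My main concern is that the operated mice will simply explore less. Twelve hours after laparotomy they are likely to be sore, moving and rearing less and spending more time hunched or attending to the wound. The cream numbs the skin but does little for muscle and peritoneal pain. Isoflurane will have largely washed out, although its after-effects could add a little. To explain your entire result, total exploration would need to halve, which is quite plausible at this stage. For example, a sham exploring all objects for 60 seconds and an operated mouse exploring for 30 would give exactly your figures if each devoted half that time to the new one. Their preference would be identical, and small standard errors offer no protection against this bias.

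I would therefore not report a five-point or 50% attention deficit, or power a trial on it. You could report 50% less time exploring the new object, but that probably overstates any attention deficit, which could be zero. A treatment that only relieved pain could appear to restore attention.

Instead, score time on the new object divided by time on all four, for which chance is 25%, and set a minimum total exploration time in advance. Report total exploration, distance travelled and exclusions alongside it. Provide systemic analgesia, match it and the cream handling in shams, and add a later test cohort if too many mice barely explore. Use the group difference and standard deviation of that preference score to power the trial, since the attention effect cannot be recovered from 10% and 5% alone.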